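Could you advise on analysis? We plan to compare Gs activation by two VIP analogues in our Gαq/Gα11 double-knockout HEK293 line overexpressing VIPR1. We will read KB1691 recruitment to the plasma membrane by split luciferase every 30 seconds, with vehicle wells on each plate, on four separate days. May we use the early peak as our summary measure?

Substrate decay might seem a concern, but your vehicle wells will track it.

The larger question is whether one indicator can vouch for one pathway, since any other activity that moves it gets counted too. The protein MPP8, for instance, misleads as a tracer of the silencing complex HUSH because it also binds the genome on other business. Such confusion needs a second source to be present. For KB1691 that source is Gq/11, which VIPR1 activates in ordinary HEK293 cells, inflating early peaks especially. Your line has neither Gαq nor Gα11, so that contribution cannot arise.

You can therefore use the peak as a Gs measure. Divide each well by its mean baseline, subtract the vehicle trace, and take the early maximum for each analogue. Average the wells within each day, and compare the analogues as four paired observations.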